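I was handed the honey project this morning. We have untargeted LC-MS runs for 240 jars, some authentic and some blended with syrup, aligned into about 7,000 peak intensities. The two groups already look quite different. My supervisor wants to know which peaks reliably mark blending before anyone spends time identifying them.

Adducts and isotopes will make many peaks interchangeable. If I demand agreement across ten train/test splits, small rank changes could wipe out my list. I would normally reach for SHAP, but it can do exactly that while accuracy looks fine. I'll start from Gini importance, normalized and averaged over 20 forests per split, each with a fresh seed and validation subset.

I need a cutoff too. I'll order the means, connect the first and last, and keep peaks ahead of the deepest sag below that line. Then I'll retrain on those, stopping by round five and saving each round's overlap and median AUC.

The obvious separation worries me. A few syrup peaks could carry the classifier while I prune away other good markers. If the winning round leaves almost nothing, I'll reopen rounds one and two.

Not every lab finds Gini steadier, and I'm borrowing from microbiome work, so I'll run SHAP on those very splits and compare how often peaks recur. My final AUC will be optimistic, which means I also need a new batch of jars.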